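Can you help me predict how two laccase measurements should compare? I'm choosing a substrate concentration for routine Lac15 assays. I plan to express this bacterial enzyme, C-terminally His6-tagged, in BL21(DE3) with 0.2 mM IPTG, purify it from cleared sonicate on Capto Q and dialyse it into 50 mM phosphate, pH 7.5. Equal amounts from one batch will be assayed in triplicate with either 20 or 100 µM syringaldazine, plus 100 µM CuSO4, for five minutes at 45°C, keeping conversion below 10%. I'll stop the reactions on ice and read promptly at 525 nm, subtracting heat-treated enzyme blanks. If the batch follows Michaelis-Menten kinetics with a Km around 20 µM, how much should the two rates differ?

Under Michaelis-Menten kinetics, the rate as a fraction of Vmax is the substrate concentration divided by the sum of that concentration and Km. With a Km of 20 µM, this gives 20/40, or 0.50, at 20 µM syringaldazine and 100/120, or 0.83, at 100 µM. Purity and copper loading affect the amount of active enzyme, but cancel from the ratio because both assays use the same batch and copper supplement.

Substrate depletion could slow the lower-concentration reaction disproportionately. At the 10% limit, however, its average concentration is about 19 µM, which lowers the rate by under 3%. Oxygen, at roughly 200 µM, greatly exceeds the micromolar amounts consumed. Low conversion still leaves a usable signal: with an extinction coefficient near 65,000 per molar per centimetre, 2 µM product gives an absorbance of about 0.13 in a 1 cm cuvette.

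Timing could also matter, because ice slows laccase without inactivating it and the coloured product can fade. With matched cooling and prompt reading, both effects should alter the two signals by similar proportions. It would take a mismatch equivalent to about 30 seconds at full activity to move the ratio by 10%, which is unlikely from small delays between chilled samples.

Syringaldazine also has limited water solubility, so precipitation at 100 µM could reduce the rate or add turbidity. This is an ordinary working concentration when diluted from an alcohol stock, and the matched blanks account for shared background. Even losing a fifth of the dissolved substrate would only lower the ratio to 1.6.

The rate at 100 µM should therefore be about 1.7 times that at 20 µM, or roughly 67% higher. For routine assays, 100 µM is the better choice because it gives more signal and is less sensitive to small errors in substrate concentration.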